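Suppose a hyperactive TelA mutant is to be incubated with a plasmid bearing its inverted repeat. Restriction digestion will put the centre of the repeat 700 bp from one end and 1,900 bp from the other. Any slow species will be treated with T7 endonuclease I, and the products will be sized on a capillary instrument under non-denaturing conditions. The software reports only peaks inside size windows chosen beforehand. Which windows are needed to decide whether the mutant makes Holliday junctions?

Set five windows, at 700, 1,400, 1,900, 2,600 and 3,800 bp. They follow from the ways a junction can come apart.

Call the distances from the site's centre to the ends a and b. Joining two molecules at their sites gives four arms, two of length a and two of length b, for a total of 2a + 2b = 5,200 bp.

Textbook cleavage divides this structure into two duplexes, each holding two neighbouring arms. If unlike arms stay together, both pieces measure a + b = 2,600 bp. If like arms stay together, they measure 2a = 1,400 bp and 2b = 3,800 bp.

The usual calculation stops there. However, T7 endonuclease I can cut the junctions these mutants make at inverted repeats mainly into single arms. The same 5,200 bp then appears as two pieces of a = 700 bp and two of b = 1,900 bp. Probably all four strands are cut, but whether symmetry or overdigestion is responsible is unsettled, and the sizes depend on neither explanation. Three windows could therefore miss most of the product. An asymmetric centre does not reliably prevent this.

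Next, exclude other sources of those lengths. Unreacted substrate measures a + b, so gel-purify each slow species after restriction digestion. Ordinary telomere resolution gives a and b, so confirm that the mutant does not perform it. Digest each species separately with 3 units at 30 °C for 2 to 10 minutes, and include junction without nuclease and linear substrate with nuclease. Trace any arm-length peaks in those controls before continuing. Follow the slow species itself on native agarose, since branched DNA does not size like linear DNA.

Finally, every arrangement of the four arms gives identical single arms, so those peaks carry no information about orientation. If controls are clean and the nuclease removes the slow species while sparing linear DNA, count either set of peaks as support for a junction.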